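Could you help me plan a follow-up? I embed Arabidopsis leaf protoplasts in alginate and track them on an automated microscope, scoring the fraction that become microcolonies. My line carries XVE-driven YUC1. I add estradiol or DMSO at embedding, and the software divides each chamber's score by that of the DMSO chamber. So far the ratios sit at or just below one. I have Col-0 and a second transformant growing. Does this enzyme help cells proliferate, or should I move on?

Your reference chamber also carries the transgene. XVE can leak, and a little extra auxin synthesis may already give the full benefit. Your software would divide that benefit away.

Isolate Col-0 alongside your line and embed both at equal density in your usual medium. Use your existing movies to find when divisions begin. Treat separate chambers at embedding or just before that point, since the later induction may work better. At each time, give both genotypes 0, 0.1, 1 or 5 µM estradiol in 0.1% DMSO. Keep an untreated chamber of each too.

Run three independent isolations, average fields within chambers, and treat isolation as a block. Most importantly, test transgenic against Col-0 under every matching treatment, including those without estradiol, and correct for multiple tests. Keep your ratios for choosing dose and time.

Then plot colony frequency against YUC1 transcript measured by RT-qPCR. Confirm any uninduced advantage in your second transformant, because insertion site or cell quality could also explain it. These doses and times rest on limited evidence, so expect to adjust them.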